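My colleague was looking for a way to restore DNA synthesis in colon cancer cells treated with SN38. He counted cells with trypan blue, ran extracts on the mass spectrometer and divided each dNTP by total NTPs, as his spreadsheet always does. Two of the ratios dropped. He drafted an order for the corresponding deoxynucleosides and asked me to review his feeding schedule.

The order should wait until he divides each nucleotide amount by his intact cell count. SN38 can double or triple major NTPs, shrinking ratios without depleting dNTPs. His denominator works only if NTPs per intact cell hold steady, and raw amounts can mislead too, since dead cells leak.

SN38 blocks replication through topoisomerase I, so unused precursors may actually build up, particularly dATP and dTTP. That pattern is inconsistent across laboratories, so he should examine all four. Feeding is worth pursuing if a deficit survives recalculation.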